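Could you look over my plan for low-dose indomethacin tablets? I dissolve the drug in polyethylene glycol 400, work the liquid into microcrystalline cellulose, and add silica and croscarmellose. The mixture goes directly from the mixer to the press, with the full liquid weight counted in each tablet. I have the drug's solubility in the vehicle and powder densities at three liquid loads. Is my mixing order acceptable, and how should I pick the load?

Your order is fine. I would question it if you were evaporating a solvent from drug and cellulose together, which can make release slower or faster than from a dry blend. Reports on that are inconsistent, so anyone using such a process should check it against both a dry blend and a batch with the cellulose added after drying.

Your vehicle stays in the tablet, and nothing is dried. The cellulose is there to hold the liquid, so proceed in the normal way.

1. Keep the drug concentration below its solubility in the vehicle at storage temperature.
2. Absorb the solution into the cellulose, coat it with silica, and mix in the croscarmellose.
3. Calculate Carr's index for each load as 100 × (tapped density − bulk density) / tapped density, aiming for roughly 20% or lower.
4. Compress the blends that flow, rejecting any that give soft tablets or squeeze out liquid.
5. Test uniformity and dissolution, and select the highest load that meets your specifications.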